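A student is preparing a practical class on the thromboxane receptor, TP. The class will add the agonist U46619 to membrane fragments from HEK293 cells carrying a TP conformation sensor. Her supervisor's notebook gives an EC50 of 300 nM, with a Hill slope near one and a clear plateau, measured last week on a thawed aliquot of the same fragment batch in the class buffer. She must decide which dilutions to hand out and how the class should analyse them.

**Question 1. When would an earlier EC50 be a poor guide for this receptor, and is this such an occasion?**

It can mislead when it comes from intact cells and the new experiment uses disrupted ones. Prostanoid receptors often lose affinity in that transfer, even with an unamplified sensor and matched buffer, so one would plan for a membrane EC50 roughly 10 to 30 times higher. Results are mixed across laboratories, and anyone making that transfer should check by measuring both preparations together.

Here, the notebook value came from the very batch of fragments that the class will use. Any effect of breaking the cells is already included in the 300 nM, so she should use it as it stands.

**Question 2. Which dilutions should she prepare?**

She should make an ordinary series centred on 300 nM. Final concentrations of 3, 10, 30, 100 and 300 nM and 1, 3, 10 and 30 µM cover two log units on each side. With a slope of one, the fractional response at concentration A is A/(A + EC50), so these doses run from about 1% to 99% of maximum. She should confirm that the highest dose dissolves, keep the solvent equal in all wells and include a vehicle control. Moving the series upward would waste agonist and lose the foot of the curve.

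**Question 3. How should the class collect and analyse the readings?**

Each group should record baselines in replicate wells, add agonist and wait for a steady signal. They should subtract the vehicle response, inspect the raw amplitudes and confirm that the highest doses level off. They can then fit the bottom, top, slope and EC50, and normalize to the fitted maximum. Finally, they should compare their estimate with 300 nM and report it as a value for TP in membrane fragments.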